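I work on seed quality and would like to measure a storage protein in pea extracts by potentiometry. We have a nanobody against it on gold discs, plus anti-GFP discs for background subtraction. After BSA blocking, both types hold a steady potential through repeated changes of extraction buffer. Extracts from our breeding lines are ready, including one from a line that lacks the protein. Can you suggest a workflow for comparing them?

The main addition I recommend is to leave both disc types overnight in 10 nM lysozyme in 1× PBS at 4 °C. Without it, pea proteins may shift the anti-GFP disc's potential even though they rinse off. BSA doesn't reliably prevent this, buffer changes can't expose it, and subtraction would make it look like a difference between lines.

Afterward, rinse with 1× PBS, allow 15 minutes in blank sample buffer at room temperature, then rinse and measure baseline in 0.001× PBS. Apply extracts for 15 minutes at physiological ionic strength, and rinse and measure likewise.

The recipe rests on sparse evidence, so try your null extract and all standards on treated and untreated discs. Examine each disc separately. Treated controls should match blanks, and sensing discs should respond to target but not to null extract. Put the cutoff three standard deviations beyond the protein-exposed control mean, toward binding.

Many pea storage proteins are acidic and may associate with lysozyme. If that disrupts detection, screen alternative dilute protein blockers.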